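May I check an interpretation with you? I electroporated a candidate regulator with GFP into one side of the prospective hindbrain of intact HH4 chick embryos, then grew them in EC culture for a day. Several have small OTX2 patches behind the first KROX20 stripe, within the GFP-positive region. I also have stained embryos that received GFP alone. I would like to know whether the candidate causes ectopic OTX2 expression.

Most people would first compare the electroporated side with the opposite side and with GFP-only embryos, and that is right here. OTX2 can land behind KROX20 mechanically when node and streak removal leaves an open slot and loosely confined neural halves protrude backwards into it. Your embryos are intact, so there is no slot to close and no need for a burned barrier.

Score patches blind in stage-matched embryos, and section some to check overlap with GFP. Reproducible patches specific to the candidate support ectopic expression, though they do not establish direct regulation.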